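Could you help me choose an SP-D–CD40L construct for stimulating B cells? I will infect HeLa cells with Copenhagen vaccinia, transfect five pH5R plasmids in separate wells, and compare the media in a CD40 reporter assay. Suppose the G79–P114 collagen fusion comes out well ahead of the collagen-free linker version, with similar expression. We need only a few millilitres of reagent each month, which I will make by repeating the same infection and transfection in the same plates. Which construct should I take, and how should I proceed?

Take the collagen fusion if it wins. The ranking becomes misleading when these genes are moved into recombinant Copenhagen viruses: in HeLa cells, the 12-repeat designs then yield less protein and fall behind the collagen-free linker design. Your monthly batches will come from the very procedure used for screening. Whatever causes the loss in recombinants, your screen directly measures the output you will be using.

1. Seed replicate wells evenly and infect them from one virus stock at one dose. Give each the same amount of plasmid, transfection reagent and medium. Include infected wells receiving empty plasmid as the background control.

2. Collect all the media at the same time. Clarify them and apply your laboratory's validated procedure for removing or inactivating virus, exactly as you will for the working reagent.

3. Run a dilution series of each on the reporter cells. Compare the curves below saturation, where differences between strong preparations remain visible, and immunoblot equal volumes to confirm that the fusion is secreted at the expected size.

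4. Repeat on another day, then select the plasmid giving the most activity per millilitre. Titrate that preparation on your B cells, beside the empty-plasmid medium, to set a working dilution.

5. Record the seeding density, virus dose, DNA amount, medium volume and harvest time, and hold them constant for production. Prepare enough plasmid to cover several months.

6. Freeze single-use aliquots and reserve some from the first batch as a reference. Assay each later batch against it and adjust the dilution as needed.

There is no reason to construct recombinant viruses for this job, or to carry the linker version along as insurance. Make your reagent with the plasmid that tops the screen.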